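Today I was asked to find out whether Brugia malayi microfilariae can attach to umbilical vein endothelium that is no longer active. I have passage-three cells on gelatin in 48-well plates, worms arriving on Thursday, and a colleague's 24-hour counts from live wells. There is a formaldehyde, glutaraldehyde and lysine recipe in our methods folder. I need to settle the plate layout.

That recipe is tempting, but it would change the surface as well as stop the cells. I could get ten times the binding, or more, and learn nothing about activity. Not every lab sees the same thing, so I will give fixation its own row to check.

My real comparison needs unfixed cells given sodium azide for two hours at 37°C, followed by five warm PBS washes. Before Thursday, I will titrate to the smallest dose that inactivates them and leaves the sheet whole. What if they wake up overnight? They would resemble live cells for a trivial reason, so I need metabolism and coverage readings after washing and at 24 hours.

The remaining rows get live cells and gelatin alone. Every row gets the same serum, and I will watch for sluggish worms.

Across n independent repeats, I will take d = ln(azide/live) and calculate exp[mean(d) ± t × SD(d)/√n] on n − 1 degrees of freedom. I can call metabolism unnecessary only if that 90% interval lies within the margin I am choosing now, 0.7 to 1.43.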